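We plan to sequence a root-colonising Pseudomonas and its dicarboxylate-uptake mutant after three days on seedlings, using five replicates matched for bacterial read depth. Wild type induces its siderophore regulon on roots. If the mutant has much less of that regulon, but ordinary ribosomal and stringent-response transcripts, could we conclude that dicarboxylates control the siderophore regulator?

Most people would worry about getting too few mutant reads, but your matched depth covers that.

My concern is that you are inferring activity from an inventory, which can conceal large changes in what comes and goes. Immunologists meet this when a lymph node holds more T cells despite suppressed division, probably because fewer leave.

Your inventory is each transcript's share of the RNA. A mutant too starved to induce anything could retain normal housekeeping shares while missing the siderophore response, and you would mistake that for specific control. This happens with a bacterium in macrophages. On roots it is a suspicion to test.

Give both strains a fluorescent reporter with an unrelated inducer and verify it in culture. Induce separate seedlings soon after colonisation and on day three, using the shortest pulse that separates wild type from vehicle. Count all bacteria by an independent label, and plate for viability. The early pulse should establish that the reporter works on roots. If only the mutant loses its response while remaining viable, it is quiescent. Until you know, report reduced siderophore gene expression and nothing more.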